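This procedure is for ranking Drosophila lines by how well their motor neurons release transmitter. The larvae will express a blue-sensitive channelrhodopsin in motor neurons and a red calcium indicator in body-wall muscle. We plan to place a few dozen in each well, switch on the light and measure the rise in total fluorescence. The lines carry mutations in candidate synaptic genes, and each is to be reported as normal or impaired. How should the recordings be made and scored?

Score both the height of the response and how well it lasts. In pooled *C. elegans* under sustained cholinergic stimulation, severe vesicle-loading or priming defects can give a normal calcium peak followed by an early decline. Fly synapses may behave differently, so treat this as a risk to check before ranking anything.

1. Set up a pilot with a known release-defective line and two separate control pools, in three replicates. The mutant shows whether the assay detects a real defect, and the controls show how much normal wells differ.
2. Record a baseline, then stimulate for 120 seconds, imaging throughout. This is the worm duration and a starting point for larvae. Stopping at the peak would discard any later difference.
3. Repeat with dimmer blue light. If the peaks separate only there, the stronger stimulus was probably hiding the defect.
4. Subtract the baseline and the fluorescence offset caused by the blue light to obtain ΔF. An offset left in distorts both height and shape.
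5. Compare raw peaks, then calculate N(t) = ΔF(t)/ΔF(peak) for each well and overlay the curves. Dividing each trace by its own peak lets you compare decline independently of size.
6. Judge the known mutant against the control scatter. Equal peaks with a reproducibly earlier decline mean that peak scoring misses its defect. If its decline stays within the scatter, decline cannot score that line.
7. If the curves separate and you need one number, first try mean N(t) from 90 to 120 seconds. Validate it on fresh controls, since a score can look good on the pilot and fail on new wells.
8. Report peak and decline for every candidate. Enter lines that match controls on both as "no defect detected", because even in worms a priming mutant can lack the early decline. Send any of these that you need to call normal for electrophysiology.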